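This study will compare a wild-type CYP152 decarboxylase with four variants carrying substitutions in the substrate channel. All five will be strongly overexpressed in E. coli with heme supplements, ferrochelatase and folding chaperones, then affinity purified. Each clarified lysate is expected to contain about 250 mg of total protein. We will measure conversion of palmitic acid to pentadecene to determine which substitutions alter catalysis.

Rates per milligram of protein would mix catalytic differences with differences in heme content. Such decarboxylases are only about half loaded when purified immediately, even from supplemented cultures, so the plan addresses loading before comparing rates.

Every clarified lysate will receive 0.02 mg hemin per mg measured total protein, or 5 mg at the expected scale, and will be incubated for 16 hours before purification. This treatment yields active enzyme at approximately 75% occupancy and increases recovery of heme-bound enzyme by about half. Purified samples will not be treated again, since doing so adds no bound heme.

After purification and desalting, we will determine heme by pyridine hemochromagen and protein by Bradford. Occupancy will be calculated separately for each protein as moles of heme divided by moles of enzyme. The heme assay reports all heme present, functional or not, so occupancy alone will not serve as a measure of working enzyme.

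Variants will be compared with wild type by pentadecene formed per minute per heme, with occupancy reported beside every rate.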